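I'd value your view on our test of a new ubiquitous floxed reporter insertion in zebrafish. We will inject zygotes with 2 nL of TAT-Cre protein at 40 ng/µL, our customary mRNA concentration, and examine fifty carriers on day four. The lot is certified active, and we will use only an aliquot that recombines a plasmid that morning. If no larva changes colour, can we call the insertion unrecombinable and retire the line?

Most people would first suspect dead enzyme, but your plasmid check takes care of that. I am more concerned that a negative result would rest on an amount chosen for a different kind of molecule. A coding RNA is read repeatedly, so the embryo makes up for a small input. Purified protein gets no reinforcement as the cells multiply, and this is probably why it can be fully active and still achieve nothing at an RNA-sized dose.

Your injection contains 80 pg, which gives no visible recombination even with a good reporter. Sound and defective insertions would look alike, however many carriers you examined, and you might discard a perfectly useful line.

The test becomes informative at about 1 ng per zygote. For your 2 nL, dilute the stock to 0.5 µg/µL on ice that morning and inject into the cell. With a responsive reporter, expect about two thirds of carriers to be healthy and fully converted. At 0.5 ng most are mosaic, while 10 ng costs many embryos, and where toxicity begins in between is unknown. Because your locus is new, compare 0.5, 1, 2 and 5 ng, with uninjected and mock-injected siblings and a proven reporter alongside. Question the insertion only if it stays unswitched at doses that fully convert the proven line.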